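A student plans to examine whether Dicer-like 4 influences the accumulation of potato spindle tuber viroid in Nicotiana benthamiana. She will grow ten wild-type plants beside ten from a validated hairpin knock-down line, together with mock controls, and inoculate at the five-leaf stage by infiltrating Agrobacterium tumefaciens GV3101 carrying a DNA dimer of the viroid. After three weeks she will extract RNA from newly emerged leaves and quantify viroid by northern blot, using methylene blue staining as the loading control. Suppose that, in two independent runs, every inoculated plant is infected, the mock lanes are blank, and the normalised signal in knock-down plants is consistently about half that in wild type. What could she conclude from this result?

The blank mock lanes show that the signal depends on viroid inoculation, and normalising to methylene blue accounts for differences in loading. Every inoculated plant became infected, so the lower average is not caused by failed inoculations. A twofold difference that holds across ten plants per group and two independent runs is well within what a northern blot can resolve.

One might ask whether delivery by Agrobacterium produces the difference. Both genotypes receive the same strain and construct, so the bacteria would have to act differently in the knock-down plants, and that difference would have to persist in distant leaves for three weeks. The DNA dimer only supplies the starting transcripts in the infiltrated patch. After that, the viroid replicates from RNA to RNA and moves through the phloem, and the newly emerged leaves contain the products of many rounds of this replication. Weakening silencing would also tend, if anything, to increase expression of the delivered construct, which is the wrong direction to explain less viroid. The delivery method is therefore an unlikely cause.

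She can conclude that knocking down Dicer-like 4 reduces systemic accumulation of potato spindle tuber viroid to about half the wild-type level at three weeks. In these plants, normal Dicer-like 4 activity favours viroid accumulation, whether directly or indirectly.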